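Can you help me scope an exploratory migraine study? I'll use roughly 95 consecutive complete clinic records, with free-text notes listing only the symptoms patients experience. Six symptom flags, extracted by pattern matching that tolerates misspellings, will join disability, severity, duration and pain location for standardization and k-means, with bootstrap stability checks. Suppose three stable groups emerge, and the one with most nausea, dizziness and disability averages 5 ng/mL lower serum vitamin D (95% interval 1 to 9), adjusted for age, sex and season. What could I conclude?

Let's check what each method assumes. Pattern matching treats a mention as a present symptom, which fails in notes saying "denies nausea". Our notes list only experienced symptoms, and misspellings are covered. We may miss some synonyms or unrecorded complaints, but those errors would tend to blur the groups. To manufacture the difference, they would have to track vitamin D, and nothing suggests that.

K-means was built for continuous measurements, whereas many of ours are binary. It can split reproducibly along those flags or slice a severity continuum. That limits any claim about natural subtypes, but the groups still describe our patients. Because vitamin D played no part in forming them, the comparison isn't circular.

We can conclude that, in this clinic, the group with the most nausea, dizziness and disability has roughly 5 ng/mL lower adjusted vitamin D, with the data compatible with a slight 1 or a substantial 9. That is an exploratory association worth testing in a new cohort. It doesn't establish causation or a benefit from supplements, since more disabled patients may simply spend less time outdoors.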